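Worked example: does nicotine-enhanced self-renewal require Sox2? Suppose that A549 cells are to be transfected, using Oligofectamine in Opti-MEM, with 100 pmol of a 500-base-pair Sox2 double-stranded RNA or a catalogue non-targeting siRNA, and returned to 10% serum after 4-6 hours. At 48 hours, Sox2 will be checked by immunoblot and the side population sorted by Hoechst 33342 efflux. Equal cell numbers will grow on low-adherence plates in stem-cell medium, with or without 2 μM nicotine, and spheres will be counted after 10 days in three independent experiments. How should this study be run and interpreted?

The Sox2 RNA is 500 base pairs long, whereas the control siRNA is about 21. In mammalian cells, including A549, long double-stranded RNA activates PKR, OAS/RNase L and interferon signalling, shutting down translation and often killing cells regardless of sequence. Equal molar doses also deliver roughly 24 times more RNA by mass.

Lipid stress is shared by both arms, but this antiviral response is not. The Sox2 arm will probably form fewer spheres, with or without nicotine, whether or not Sox2 matters. Plating equal numbers will not restore stressed cells, and the immunoblot could mislead because short-lived proteins decline when translation stops.

Replace the long RNA with two independent Sox2 siRNAs of about 21 nucleotides, matched to the control in dose and chemistry. Confirm knockdown, comparable viability and no induction of an interferon-responsive gene such as IFIT1. Then compare nicotine's fold increase in spheres between arms across the three experiments. If both siRNAs abolish that increase, and siRNA-resistant Sox2 restores it, the effect requires Sox2. The original design cannot establish this.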